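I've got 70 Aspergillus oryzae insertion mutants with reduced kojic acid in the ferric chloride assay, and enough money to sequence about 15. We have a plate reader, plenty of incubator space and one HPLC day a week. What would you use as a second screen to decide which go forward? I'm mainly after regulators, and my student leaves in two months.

I'd rescreen for kojic acid per unit biomass, since poor growers are the likeliest waste of your sequencing money. Grow all 70 in duplicate alongside the parent, using 20 ml of production medium in 100 ml flasks, about 100,000 spores per ml, 30 °C and 180 rpm. Read diluted supernatants with ferric chloride at 500 nm on days three, five and seven, then record pH and dry weight. Keep those with at least 80% of parental biomass and under half the specific yield.

Take the best 25 into RT-qPCR for kojR, kojA and kojT as production starts, if you can borrow a machine. Low expression of all three suggests kojR or something upstream, while normal expression points towards metabolism. Otherwise, compare two carbon sources with and without nitrate, and favour mutants whose response differs from the parent's.

Use the HPLC days to confirm the shortlist, and PCR across the three koj genes to avoid sequencing known hits. Save three or four places for mutants with altered sporulation or pigment, since global regulators often affect both.

Aim to send DNA by week four, leaving time to confirm insertion junctions. Have your student bank spores now and freeze mycelium from the shortlist for DNA, because complementation will probably fall to someone else.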